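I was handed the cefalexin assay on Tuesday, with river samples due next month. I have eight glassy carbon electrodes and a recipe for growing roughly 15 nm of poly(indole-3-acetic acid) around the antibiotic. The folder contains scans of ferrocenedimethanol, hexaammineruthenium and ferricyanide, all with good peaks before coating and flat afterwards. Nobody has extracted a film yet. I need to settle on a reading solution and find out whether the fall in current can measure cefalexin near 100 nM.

First I must pick a probe that the film still hinders after extraction, so I will start with ferricyanide. My instinct was to reject it because the carboxylates suppress its signal. But extraction may halve the thickness and open pores, leaving the other two reacting almost freely and missing rebinding. The flat scans cannot distinguish them. Whether charge or electron-transfer distance explains the difference is unsettled.

I'll extract imprinted and non-imprinted films for 30 minutes in stirred 0.1 M NaOH, then read I₀ in 10 mM ferricyanide in pH 7.4 phosphate. I want substantial recovery that stops clearly short of bare. After about 30 minutes in stirred, probe-free cefalexin, with identical water rinses before and after, I'll read I and calculate S = (I₀ − I)/I₀.

I'll judge conditions by S and its margin over the control. Both need calibrating against log concentration over 10–1000 nM on fresh films, since much of the response could be nonspecific. Blanks, river spikes and cefadroxil come next.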